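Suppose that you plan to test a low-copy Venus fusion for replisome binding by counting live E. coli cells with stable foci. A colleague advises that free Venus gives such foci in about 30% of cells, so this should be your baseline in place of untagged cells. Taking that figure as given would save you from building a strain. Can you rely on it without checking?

You cannot, and following the counts back to their sources shows why.

A spot may come from autofluorescence, from expressing the fluorophore, or from the attached protein. Let U be the percentage of untagged cells with stable foci, C the percentage with Venus alone, and F the percentage with the fusion. Then

F − U = (C − U) + (F − C).

Only the last term reflects attaching your protein. The usual comparison with untagged cells assumes that C − U is zero because free molecules blur away. For Venus made from the recG or rep promoter in growing E. coli, that assumption fails: C is about 30 and U is below 1.

Using the borrowed figure gives

F − 30 = (F − C) + (C − 30).

Your error is thus the whole gap between your own C and 30. Different labs get different results, and 30 is no floor even within E. coli, where Venus-RecO gives foci in only about a tenth of cells. If your F were 30 and your C were 10, the shortcut would erase a real 20-point excess. The procedure follows from this.

1. Obtain C by removing the target's coding sequence from the fusion, with transcription and translation signals unchanged.
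2. Confirm similar brightness, so that F − C does not merely reflect visibility.
3. Obtain N, the fusion's percentage in washed stationary-phase cells held in salts, because immobility alone need not involve replication.
4. Measure U, C, F and N with identical settings in at least three blind experiments, separating stable from transient foci.
5. Establish your detection limit with replisome subunits of known copy number.
6. Require both F − C and F − N to exceed replicate variation before inferring fork binding. If F − C does not, report no detectable binding at that limit.

Build the strain and use your own C.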